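One vesicle of transmitter shifts a fly muscle's voltage by roughly 0.7 mV. In some overactive mutants, the spontaneous blips used to represent one vesicle average twice that, probably because several discharge at once. Vesicle counts based on them fall by about half. Any tally suffers when bundles are accepted as single items.

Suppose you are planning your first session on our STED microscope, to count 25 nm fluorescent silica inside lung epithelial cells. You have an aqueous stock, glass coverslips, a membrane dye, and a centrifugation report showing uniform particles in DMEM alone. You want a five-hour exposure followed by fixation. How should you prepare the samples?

Our software also has to decide what constitutes one item, and it can separate neighbours only where the signal dips between them. A spot is its version of the blip, and your particles are the vesicles. Packed together, they yield fewer, brighter objects, and you would underestimate uptake.

At the synapse, finding the true unit size rescues the calculation. Here, dividing by one particle's brightness will not, because large clumps saturate our photodiodes. Without serum, silica can form such clumps, micrometres wide, on the cells themselves, where neither centrifugation nor light scattering looks. They have to be prevented during exposure.

Please dilute your stock freshly to about 1.2 µg/mL in DMEM with 10% fetal bovine serum. The proteins probably make the particles less adhesive. Incubate for five hours at 37 °C, wash twice and fix. Plan to report objects, since one spot can still contain several particles this small. Bring us one exposed coverslip before preparing the rest, so that we can check for discrete spots. If we find large surface clumps, we will ask you to try a lower dose.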